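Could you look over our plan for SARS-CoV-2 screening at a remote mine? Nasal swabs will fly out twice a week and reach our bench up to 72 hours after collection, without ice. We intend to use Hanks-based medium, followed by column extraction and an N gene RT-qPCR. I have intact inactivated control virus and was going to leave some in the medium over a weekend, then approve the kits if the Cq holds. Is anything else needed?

A pass on that test could approve a kit that loses real specimens, because clean virus lacks the RNases found in noses. I suggest this plan.

1. Replace the medium with 1 mL of nuclease-free water containing 0.4 mg/mL proteinase K, dispensed before shipping. Protection then begins at swabbing. Unused tubes keep for roughly two weeks at room temperature. Simply adding enzyme to Hanks-based medium may still leave you losing RNA.
2. Make 72 hours your cutoff. Before uncapping, heat for half an hour at 37°C and half an hour at 75°C, then use your columns. Maintain infectious precautions until inactivation is verified locally.
3. Rebuild your test around pooled nasal fluid. Compare tubes with and without it, both freshly filled and two weeks old, using a moderate spike and one near the detection limit. Sample at 0, 24 and 72 hours against commercial stabilizer. A drift of 3.3 cycles means about 90% is gone.
4. Use your worst freight temperature, since existing evidence is scant and excludes hot transport. Confirm with paired patient specimens before issuing results.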